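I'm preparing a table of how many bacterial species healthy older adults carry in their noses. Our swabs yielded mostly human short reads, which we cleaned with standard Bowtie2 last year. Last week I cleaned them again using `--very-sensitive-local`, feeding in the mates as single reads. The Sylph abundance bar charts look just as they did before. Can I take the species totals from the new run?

Please compare the totals directly before using them. Bar charts show the dominant organisms, and they can look unchanged while a pass like yours removes some two-thirds of the species, mostly rare ones. Last year's cleaning does not protect you from this.

Return to the files you had before last week. Screen them against T2T-CHM13 with default end-to-end settings and, separately, with your new settings, keeping only intact surviving pairs. Give both sets the same Sylph analysis. Then work out each person's fractional loss, 1 − (new-settings count / default count), and check Shannon diversity and evenness too.

Your table needs two richness columns, each labelled with its filter. Local alignment can mistake bacterial reads for human ones, but residual human reads may also support spurious species, and the balance is unresolved. If a particular organism disappears, map the rejected reads to it and to the human reference. Full-length hits across its genome favour true loss, while stronger human hits favour an artefact. Compare your totals only with identically filtered data.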